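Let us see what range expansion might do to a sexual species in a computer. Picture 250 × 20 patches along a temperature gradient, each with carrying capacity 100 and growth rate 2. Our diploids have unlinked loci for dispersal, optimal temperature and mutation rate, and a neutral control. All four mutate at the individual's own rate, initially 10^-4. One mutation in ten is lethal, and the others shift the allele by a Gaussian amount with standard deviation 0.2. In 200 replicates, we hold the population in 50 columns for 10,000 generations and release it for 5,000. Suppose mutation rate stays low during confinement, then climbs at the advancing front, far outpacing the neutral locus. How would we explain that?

We would first suspect that mutator alleles are riding along with the useful variants they create. At the front, higher dispersal wins empty patches, and a shifted temperature optimum lets settlers thrive there. Recombination normally separates a mutator from its successes, but small founding groups mate with relatives, which keeps the two together longer. Chance surfing on the wave would lift the neutral locus just as readily.

Could we have produced the rise simply by making only one mutation in ten lethal? That cost is identical before and after release. If cheapness alone were enough, mutation rate should also have climbed during the 10,000 generations of confinement, which lasted twice as long. Nor can a small cost push a locus ahead of a neutral one, since that requires a benefit. Harsher lethality could limit how high the rate climbs, but our chosen value does not supply the upward force.

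We can therefore keep our first explanation. Expansion indirectly selects for higher mutation rates, because mutators travel with the dispersal and temperature alleles that succeed at the front.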